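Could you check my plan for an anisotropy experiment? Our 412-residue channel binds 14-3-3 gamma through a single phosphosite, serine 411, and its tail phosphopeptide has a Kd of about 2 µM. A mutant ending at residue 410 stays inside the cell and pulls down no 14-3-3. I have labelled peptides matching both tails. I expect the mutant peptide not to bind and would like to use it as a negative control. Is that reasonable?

A hasty estimate scaled from the parent's Kd would wrongly predict retained binding here. Scaling applies when a deletion removes only the residue after the phosphoserine. Poor phosphorylation can then make a moderate affinity loss look total in cells.

Your mutant ends at 410, so the phosphoserine itself is gone and your expectation is sound. Titrate about 10 nM of each peptide with gamma from 1 nM to 100 µM, alongside unphosphorylated parent. If the mutant curve stays flat, report no detectable binding over that range and use it as your control.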